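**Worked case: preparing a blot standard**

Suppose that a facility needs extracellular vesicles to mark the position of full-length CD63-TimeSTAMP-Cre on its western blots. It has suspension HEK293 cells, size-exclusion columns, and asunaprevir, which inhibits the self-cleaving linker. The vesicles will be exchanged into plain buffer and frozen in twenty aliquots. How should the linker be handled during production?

The conventional choice is to inhibit during loading and purify afterwards. Such schemes can disappoint when they rely on the arrested reaction starting again in the finished product. With TimeSTAMP, vesicles made in asunaprevir remain almost completely uncleaved even after washing and warming, for reasons not understood. Preparations meant to carry free Cre are therefore made without it.

This facility, however, wants the full-length protein. Nothing has to restart, and these are the very cells, anchor and cargo for which inhibition reliably gives intact fusion.

The conventional method is correct. Add 3 µM asunaprevir at transfection, harvest at about 48 hours, purify into plain buffer and freeze. Each aliquot should give a band near 100 kDa, with little or nothing at 38 kDa.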